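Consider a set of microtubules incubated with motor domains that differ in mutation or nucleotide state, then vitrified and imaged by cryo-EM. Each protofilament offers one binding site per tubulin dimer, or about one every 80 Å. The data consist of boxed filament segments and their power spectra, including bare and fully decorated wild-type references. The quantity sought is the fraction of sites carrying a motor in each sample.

Let each site be occupied with probability f, and let its head be displaced axially by u ångströms. That head contributes to the 80 Å reflection with phase factor exp(2πiu/80). Averaging over Gaussian displacements of standard deviation σ gives an amplitude proportional to f × exp(−2π²σ²/80²). Squaring gives

I ∝ f² × exp(−4π²σ²/80²).

One intensity cannot determine two unknowns: f = 1 with σ = 15 looks like f = 0.5 with σ = 0. Dividing by the largely tubulin-derived 40 Å line does not cancel σ.

Displacement does, however, conserve mass. Align and sum unselected segments, average axially, and scale to the wall at matched defocus and protofilament number. The integral M over an outer band containing all the smeared heads is then approximately background plus a term proportional to f. The references remove both constants:

C = (M − M_bare)/(M_saturated − M_bare).

High C with low I thus indicates disorder. This argument is idealized and lightly tested, and widely wandering heads may go undetected, so verify it by co-sedimentation under matching conditions, with a motor-only control.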